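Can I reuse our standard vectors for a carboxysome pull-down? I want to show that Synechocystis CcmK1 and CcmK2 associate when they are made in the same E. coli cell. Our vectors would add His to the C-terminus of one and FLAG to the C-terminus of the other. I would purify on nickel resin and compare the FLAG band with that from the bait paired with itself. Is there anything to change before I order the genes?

Your vectors are fine. Tag placement does cause trouble with Synechocystis CcmK3 and CcmK4, where tagging the same end of both weakens the partner band and can make real co-assembly look doubtful. That pair calls for His on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3. You are working with CcmK1 and CcmK2, however, which give signals as strong as the self-paired control when both C-termini are tagged. Extra constructs would solve no problem here. Order the genes for your existing vectors and run the comparison as planned.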